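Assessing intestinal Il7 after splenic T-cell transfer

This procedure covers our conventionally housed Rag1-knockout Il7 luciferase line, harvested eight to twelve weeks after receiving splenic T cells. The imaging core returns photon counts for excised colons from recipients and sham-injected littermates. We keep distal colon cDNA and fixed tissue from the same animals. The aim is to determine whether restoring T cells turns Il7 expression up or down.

1. Measure the producer population before interpreting brightness. Score epithelial cells per crypt, crypt height and the Ki67-positive fraction. Light reflects producer number multiplied by activity per producer. T cells consume the excess IL-7 that keeps this epithelium hyperplastic, so expect clearly less light even if no cell lowers its expression.

2. Measure Il7/β-actin, expecting a modest increase. Epithelium supplies much of the colon's RNA, so its loss removes target and reference together and largely cancels. IL-7 consumption also appears to ease receptor-dependent repression of Il7.

3. Reconcile the assays at one time point. Calculate per-cell change ≈ fold change in excised colon light ÷ fold change in producer number. This rough estimate should point the same way as qPCR.

4. Include Rag-deficient hosts lacking the IL-7 receptor to test feedback. They should have no hyperplasia, start with higher Il7 mRNA and be unaffected by transfer. Ordinary recipients should rise toward their level.

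5. Transfer receptor-deficient T cells to test consumption. Hyperplasia should persist. Confirm engraftment, because a failed transfer would look the same.

6. Examine Rag-deficient mice carrying only naive T cells of irrelevant specificity. If they resemble reconstituted mice, induction by inflammatory cytokines is unlikely.

7. Review the exceptions. The prediction can fail if colitis adds substantial leukocyte RNA, or if producers are a small population that is selectively lost. Effects should be weaker in the small intestine and in germ-free or antibiotic-treated animals, which have less hyperplasia to reverse.

8. Confirm direction and size in our colony. The imaging evidence is thin, and other laboratories' findings are mixed.

9. Limit the claim to what was measured. Feedback is inferred from genetic controls and bulk mRNA, so demonstrating increased transcription per cell requires nascent RNA from sorted producers. Neither imaging nor qPCR measures available IL-7 protein.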